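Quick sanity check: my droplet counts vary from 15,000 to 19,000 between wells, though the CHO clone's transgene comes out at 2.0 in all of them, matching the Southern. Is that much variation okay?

Yes, that's fine. Accepted counts of 15,000 to 19,000 are normal for a system that makes about 20,000 droplets per well, and comfortably above the usual minimum of 10,000. Concentration is calculated from the fraction of positive droplets, so the total only affects precision, and very little over that range. With 2.0 in every well and a Southern that agrees, you can report the result and carry on.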